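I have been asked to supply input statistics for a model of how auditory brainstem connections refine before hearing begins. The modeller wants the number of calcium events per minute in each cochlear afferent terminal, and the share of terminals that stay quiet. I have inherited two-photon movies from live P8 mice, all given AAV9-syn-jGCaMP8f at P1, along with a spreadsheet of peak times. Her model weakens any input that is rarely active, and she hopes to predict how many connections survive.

Her prediction depends on absolute rates, so I must ask whether quiet really means inactive. These terminals are tiny, and a week of viral expression may leave them too dim for weak transients to clear the noise. The spreadsheet could be roughly tenfold low, and her model would then prune healthy inputs. Dividing by labelled terminals would not restore the missing peaks.

I need new P8 recordings from Snap25-GCaMP6s pups. I will keep the duct sealed and record at least five minutes per field, covering pillar and modiolar sides because their rates differ. After motion correction, I will calculate (F − F0)/F0, with F0 as baseline fluorescence, count peaks above twice the trace's standard deviation and wider than 200 ms at half maximum, and divide by minutes recorded.

Weak expression is a likely but unproven explanation, so I will plot rate against brightness and noise in both datasets. She will get the transgenic values, with recording durations and a warning that transients are not spikes and some may still be missed.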